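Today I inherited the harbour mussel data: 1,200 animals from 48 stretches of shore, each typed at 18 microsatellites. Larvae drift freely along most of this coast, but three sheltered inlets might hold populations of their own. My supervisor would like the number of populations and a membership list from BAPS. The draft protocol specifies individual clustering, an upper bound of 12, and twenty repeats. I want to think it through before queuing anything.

Twenty matching answers would only tell me that the search is repeatable. The upper bound doubles as a limit on how finely the mussels are first divided, and at 12 the inlet animals might never emerge from the open-coast crowd.

I can test for that cheaply by clustering the shores as units, ten times at K = 30. Their best log marginal likelihood is a score I know individual clustering could attain, as long as I change no animals, loci or model settings. Falling below it would expose a failed search.

Then I will replicate individual runs with bounds of 100, 300, 500 and, if needed, 800. No bound is known to suffice generally, so I am done only when the score has caught up with the shore result and stopped climbing. Starting from the shore partition is also worth doing if that option exists.

Larval mixing could make the shore score undemanding, in which case raising the bound is my main safeguard. My supervisor gets the best-scoring membership list, checked for clusters of relatives, with the bounds and scores attached.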